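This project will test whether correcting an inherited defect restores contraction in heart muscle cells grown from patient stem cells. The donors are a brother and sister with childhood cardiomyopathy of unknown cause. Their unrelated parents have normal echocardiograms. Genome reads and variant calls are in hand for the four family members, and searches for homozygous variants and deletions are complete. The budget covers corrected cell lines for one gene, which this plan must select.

The editing work is wasted if the true gene drops out before ranking. A filter demanding a paternal call and a maternal call allows that to happen. If carriers are missed independently with probability m, it loses 1 − (1 − m)², roughly 2m, of the true pairs seen in the children. We will therefore choose the target as follows.

1. Collect, genome-wide, the genes with at least two rare heterozygous coding or splice-region variants present in both donors, ignoring the parents.

2. Add parental genotypes to order the list, favoring pairs inherited from opposite sides and retaining variants attributed to neither.

3. Review the family's reads at those unattributed sites, even where a reference call looks confident. Check alternate counts, coverage, strands and neighboring indels, especially around homopolymers. Treat a matching parental signal as probable transmission, thin coverage as undecided, and recurrence in unrelated genomes as a possible artifact.

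4. Exclude a pair for its inheritance only if the reads justify it.

5. Order editing reagents after Sanger sequencing confirms both alleles and their segregation, and RNA supports any proposed splicing defect.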